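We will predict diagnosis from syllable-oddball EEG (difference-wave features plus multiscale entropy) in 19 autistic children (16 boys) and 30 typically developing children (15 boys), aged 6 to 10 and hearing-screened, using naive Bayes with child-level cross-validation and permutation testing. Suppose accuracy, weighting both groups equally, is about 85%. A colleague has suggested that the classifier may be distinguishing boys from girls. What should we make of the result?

The sex ratios do differ, so we first ask how well a classifier could do if sex were all it detected. Suppose it read sex perfectly from the EEG and called every boy autistic and every girl typically developing. It would correctly label 16 of the 19 autistic children (84%) and 15 of the 30 typically developing children (50%). Weighting the groups equally gives 67%. That is the best that sex alone can offer in this sample, and it is generous, because these EEG features are unlikely to identify sex perfectly in children aged 6 to 10.

The limit comes from the 15 typically developing boys, who make up half of their group and would all be misclassified. To reach 85%, even with every autistic child labelled correctly, the classifier must get 21 of the 30 controls right, including at least six boys. With similar accuracy in the two groups, it must get about ten or eleven of those boys right. It therefore has to be separating children of the same sex.

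With 49 children, our estimate is uncertain by roughly ten percentage points either way, but even the lower end exceeds the ceiling for sex alone. Sex could contribute a little to the score, but it cannot account for it. Child-level cross-validation ensures that each prediction concerns a child the model has not seen, and the permutation test will assess whether performance exceeds chance. We will report sensitivity and specificity alongside balanced accuracy, with the 67% benchmark as our answer to the colleague.

If we obtain about 85% with a significant permutation test, we will conclude that the EEG features carry information that distinguishes autistic from typically developing children in this sample, beyond anything that telling boys from girls could provide.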